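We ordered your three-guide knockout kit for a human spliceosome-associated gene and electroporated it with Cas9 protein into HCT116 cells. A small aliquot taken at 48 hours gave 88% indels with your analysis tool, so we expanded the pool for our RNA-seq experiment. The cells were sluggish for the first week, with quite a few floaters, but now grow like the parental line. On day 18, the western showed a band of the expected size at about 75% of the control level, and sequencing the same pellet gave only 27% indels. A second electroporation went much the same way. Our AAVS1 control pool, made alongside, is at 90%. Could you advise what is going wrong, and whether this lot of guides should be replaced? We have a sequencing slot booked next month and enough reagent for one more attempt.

Your guides are working, so a replacement lot is unlikely to help. High early editing, cell death and then recovery, with stable AAVS1 editing, strongly suggest that the gene is essential and that unedited cells or those with functional alleles took over. DepMap is a quick cross-check.

For your remaining attempt:

1. Electroporate enough cells to harvest without expansion, with AAVS1 controls alongside, in three replicates if reagent allows.
2. Collect on days 3, 4 and 5, freezing RNA, protein and DNA each time.
3. Sequence the earliest point with clear protein loss and good viability, since dying cells show secondary splicing changes.

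We would not sequence the day 18 pool or pick clones, as both favor escapers. If the window proves too narrow, siRNA can fit your deadline, while a degron is better longer term.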